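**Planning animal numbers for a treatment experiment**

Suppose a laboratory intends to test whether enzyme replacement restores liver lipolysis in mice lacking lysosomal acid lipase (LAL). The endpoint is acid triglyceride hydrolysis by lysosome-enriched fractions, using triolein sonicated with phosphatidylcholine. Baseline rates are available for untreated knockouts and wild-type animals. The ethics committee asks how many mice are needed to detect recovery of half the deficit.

The deficit entering this calculation depends on the emulsifier. Phosphatidylcholine alone activates LAL poorly while other acid lipases keep working, so knockouts may appear almost normal. Half of a negligible deficit demands an impossible number of animals.

First repeat the baselines with negatively charged lipids, using 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Run the original emulsion alongside on the same fractions, since evidence for complete masking is limited and its extent varies with model and diet. The new mixture should separate the genotypes further.

Include vehicle and 20 µM Lalistat 2, which inhibits LAL. The difference estimates the activity that treatment is meant to replace. Tabulate the resistant activity separately in absolute units.

For 80% power, allow roughly n = 16(SD/Δ)² + 1 mice per group. Here Δ is half the new genotype gap, and SD is the between-animal standard deviation on that same emulsion. If the gap remains tiny, make Lalistat-sensitive activity the endpoint before requesting animals.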